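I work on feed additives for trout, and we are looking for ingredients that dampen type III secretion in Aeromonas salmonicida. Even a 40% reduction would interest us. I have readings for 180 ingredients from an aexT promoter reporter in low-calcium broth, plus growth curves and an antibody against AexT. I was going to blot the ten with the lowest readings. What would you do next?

Blot supernatants from all 180. A promoter may stay fully active while secretion drops by 40%, so even a longer shortlist could omit useful ingredients. Yersinia reporters seem to respond only beyond roughly 70% inhibition, although that figure is weakly supported and may differ in Aeromonas.

Load by culture density, quantify AexT within the linear range, subtract background, and calculate 1 − treated/vehicle. Pursue repeatable reductions with normal growth, whatever the promoter showed. Before using the reporter to filter future batches, titrate an inhibitor and check that it follows partial losses on your blots.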